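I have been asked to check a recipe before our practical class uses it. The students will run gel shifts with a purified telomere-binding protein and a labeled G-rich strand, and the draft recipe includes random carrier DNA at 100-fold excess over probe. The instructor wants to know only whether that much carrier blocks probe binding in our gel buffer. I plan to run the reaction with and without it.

Losing a band to random DNA can mislead when someone takes it to mean that a protein has no sequence preference. That claim would need affinities for both strands, the duplex and scrambled controls. My question is just whether this carrier, at this dose, blocks binding in this buffer, and the competition lane measures exactly that.

I will run probe alone, probe with protein, and the same mixture with carrier, using the class's incubation time and order of addition. I will compare the shifted fractions and tell the instructor how much binding the carrier removes.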